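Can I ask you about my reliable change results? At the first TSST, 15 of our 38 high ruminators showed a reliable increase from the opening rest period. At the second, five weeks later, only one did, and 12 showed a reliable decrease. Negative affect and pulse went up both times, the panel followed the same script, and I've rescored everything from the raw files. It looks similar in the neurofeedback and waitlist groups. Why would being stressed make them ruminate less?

It probably doesn't. Rumination can drift down between the opening rest and the stressor, so those decreases may predate the TSST and even hide a rise. Reliable increases can also nearly vanish on repetition, possibly through lost novelty, while pulse and negative affect still climb. One in 38 is what measurement error alone would give.

Plot raw scores for both visits, especially for those 12, and recompute change from a rating just before the stressor, if you have one. Without it, you can't tell when they fell. Higher second-visit rest scores would point to anticipation. Also check that both visits use the same reliable change threshold.

Compare groups on post-stress scores, adjusting for first-visit values, and report any resting shift separately. But if increases are near chance and the mean doesn't rise against either baseline, visit two says little about whether neurofeedback blunts induced rumination.

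Next time, use one TSST, after training. Allow 30 minutes to settle, rate rumination after matched rests and immediately before the stressor, and ask what they were thinking about during rest.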